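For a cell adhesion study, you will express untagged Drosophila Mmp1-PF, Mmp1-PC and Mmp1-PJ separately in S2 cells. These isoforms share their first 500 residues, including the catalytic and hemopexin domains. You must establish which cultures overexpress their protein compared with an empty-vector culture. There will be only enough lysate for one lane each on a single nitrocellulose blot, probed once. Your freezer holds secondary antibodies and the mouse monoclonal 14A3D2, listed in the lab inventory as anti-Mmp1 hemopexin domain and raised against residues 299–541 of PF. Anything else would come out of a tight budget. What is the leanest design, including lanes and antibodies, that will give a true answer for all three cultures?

A band records the presence of an antibody's epitope, so it reports overexpression only if the isoform carries that epitope. The inventory label suggests that 14A3D2 should recognise all three proteins, because they share the hemopexin domain. The immunogen, however, spans PF residues 299–541, and identity ends at residue 500. Its last 41 residues therefore lie outside the guaranteed common sequence.

A monoclonal recognises a single site. Most of the immunogen is shared, but length is a poor guide to the odds, since an exposed terminal stretch can be a good antigen and survives denaturation as a linear epitope. If 14A3D2 binds there, PC and PJ could look like empty vector despite abundant expression. A strong PF band would not reveal the error, and no lysate or second probing would remain to resolve it. An antibody raised against the catalytic domain removes this ambiguity. Adding 14A3D2 to it would contribute nothing needed and could inflate the PF signal.

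The other links are less troublesome. S2 cells can make endogenous Mmp1, but the empty-vector lane supplies that baseline. Secretion may reduce the amount retained, although overexpressed protein passing through the secretory pathway should still be detectable in lysate. The isoforms need not be resolved from one another, because each has its own lane. Unequal loading or transfer could mimic a modest increase, but a reversible total-protein stain checks both without another antibody.

Buy one Western-validated mouse antibody against the shared Drosophila Mmp1 catalytic domain and use it with the stocked anti-mouse secondary. Leave out 14A3D2, since missing PC and PJ is a real, though unproven, risk. Run a ladder and four equally loaded lanes: empty vector, PF, PC and PJ. Stain with Ponceau S before probing, then compare each normalised Mmp1 signal with empty vector. This design is very likely to answer for all three.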